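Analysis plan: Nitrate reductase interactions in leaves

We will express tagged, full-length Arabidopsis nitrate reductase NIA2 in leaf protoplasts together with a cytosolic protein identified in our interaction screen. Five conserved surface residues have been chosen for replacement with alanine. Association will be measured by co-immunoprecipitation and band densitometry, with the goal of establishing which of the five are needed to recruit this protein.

Ordinarily, a weaker band would be scored as a lost contact, but a substitution might instead increase inhibitory phosphorylation at S534. We will therefore test all five substitutions with and without S534A, alongside wild type and S534A alone. Partner and phospho-S534 signals will be divided by precipitated NIA2. Singles will be compared with wild type, and doubles with S534A. Increased phosphorylation with binding restored in the double will be scored as probably regulatory. A residue will be called necessary only if binding fails on both backgrounds and misfolding is excluded.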